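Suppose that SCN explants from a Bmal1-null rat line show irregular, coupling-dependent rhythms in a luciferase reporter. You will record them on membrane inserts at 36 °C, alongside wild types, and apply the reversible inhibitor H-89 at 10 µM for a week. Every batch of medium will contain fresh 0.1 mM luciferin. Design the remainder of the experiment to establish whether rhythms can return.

Model answer: Substrate exhaustion is an obvious concern, but any new medium will replenish the luciferin.

The harder matter is deciding when a failure to resume counts as an inability to resume. Reversibility describes a compound's action on its target. It does not promise that an oscillation built from interactions among cells will restart when the compound is withdrawn, even if intact clocks do.

These mutant explants have that kind of oscillation, so ending the experiment when the wild types recover could falsely assign them a lasting defect. In mice, Bmal1-null explants given prolonged H-89 or MDL-12,330A usually need two washouts, although wild types need only one. This is sparsely documented and unexplained, so in rats it is a possibility to test.

I would transfer each insert to 1.2 mL of warm, drug-free medium and record for three to seven days, covering several of its longest baseline cycles. I would then repeat the transfer and record for at least a week more, treating wild-type and vehicle controls identically. Discounting any lone peak after a change, I would report the fraction cycling after each washout.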